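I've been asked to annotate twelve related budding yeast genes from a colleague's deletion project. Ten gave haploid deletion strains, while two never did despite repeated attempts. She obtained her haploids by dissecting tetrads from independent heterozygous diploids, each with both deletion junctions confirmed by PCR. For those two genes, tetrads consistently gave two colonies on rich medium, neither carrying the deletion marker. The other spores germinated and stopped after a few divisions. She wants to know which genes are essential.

Most people would start by calling the two missing haploid deletions lethal, and that is my inclination too. Is there another reason they could be missing?

There would be if getting a mutant depended on an integration event that nobody had observed. That happens with selection-linked disruption in malaria parasites, where a poor construct or awkward locus can fail on every attempt. In a redundant family, such failures can outnumber the essential genes, so they have to stay undetermined until tested independently.

Here, though, the deletions were already verified in the diploids. The constructs worked, and meiosis delivered each deletion to half the spores. Those spores germinated and arrested while their unmarked sisters grew on the same plate. Independent diploids agree, which makes a stray linked mutation unlikely. I am looking at verified gene loss followed by an end to proliferation.

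I'll enter both genes as essential for vegetative growth on rich medium in this background, citing the segregation pattern. The other ten go down as dispensable under the same conditions. No extra experiment is needed.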